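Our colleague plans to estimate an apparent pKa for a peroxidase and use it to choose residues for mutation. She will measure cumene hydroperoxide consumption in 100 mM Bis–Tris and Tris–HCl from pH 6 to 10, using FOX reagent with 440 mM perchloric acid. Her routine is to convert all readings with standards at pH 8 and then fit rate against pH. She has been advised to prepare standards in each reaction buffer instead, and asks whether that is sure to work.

Her original plan would mix the assay's pH dependence into the enzyme's. At this acid concentration, a given amount of cumene hydroperoxide produces about twice the signal in Tris at pH 10 as at pH 8. Within Bis–Tris, the rise with pH is only about a fifth. One curve would exaggerate the alkaline rates, which can move the fitted pKa or suggest an ionization that the enzyme does not have. Replicates would all agree on the distorted shape.

Yes, matched standards address this error, because a curve made in the sample's own buffer includes that buffer's effect on the color. That is reasoning from how calibration works, rather than a demonstrated correction of a pKa fit, but it makes this the first thing to try. She does not need to know the cause of the effect.

She should proceed as follows.

1. Make fresh triplicate dilutions of cumene hydroperoxide at one concentration in each buffer at each pH. The signals must be comfortably above background and within the linear range.
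2. Assay them with a single reagent batch, and subtract the blank belonging to each buffer.
3. Compare the results with the pH 8 calibration buffer. Keep the shared curve only for conditions that agree within an error acceptable for the fit.
4. For the rest, prepare full standard series using the same buffer batches and concentrations as the reactions. Where the buffers overlap in pH, treat each separately, since pH alone does not predict the response.
5. Fit the linear part of each series, and convert every time point as (blank-corrected signal − intercept) / slope with its own curve.
6. Calculate initial rates from those concentrations, and then fit the pKa.

She should adopt the advice and choose residues only after fitting the profile from the properly converted rates.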